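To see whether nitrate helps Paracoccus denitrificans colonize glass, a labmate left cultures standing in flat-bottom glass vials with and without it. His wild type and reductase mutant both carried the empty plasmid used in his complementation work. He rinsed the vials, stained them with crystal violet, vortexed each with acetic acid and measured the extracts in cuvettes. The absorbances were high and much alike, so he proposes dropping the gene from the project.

He should keep the gene for now. A standing vial, like a microplate well, can grow a band at the air–liquid boundary and a separate film on its oxygen-starved base. Vortexing pools their dye. If the base holds a tenth of the stain, doubling it adds only 10% to the cuvette reading. An empty plasmid can make the band that dominant, although whether it does so in Paracoccus needs checking.

The repeat should include wild type and mutant without any plasmid, alongside the carriers, each with and without nitrate. Above all, he should photograph the dried, stained vials from the side and underneath before dissolving anything, then score band and base separately.

If the band is heavy or varies by strain, he can extract the base with just enough 30% acetic acid to cover it, unshaken for 15 minutes, and extract the walls afterward. Each amount is blank-corrected absorbance at 590 nm × dilution factor × extraction volume. This separation is unvalidated, so he must confirm that the base clears, the band survives and the amounts sum to those from parallel vials extracted whole. Otherwise, he should quantify the base from photographs.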